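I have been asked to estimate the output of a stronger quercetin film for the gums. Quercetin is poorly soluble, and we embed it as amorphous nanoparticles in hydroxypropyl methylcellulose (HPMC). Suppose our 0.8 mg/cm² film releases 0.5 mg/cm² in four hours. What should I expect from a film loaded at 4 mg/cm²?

I am tempted to promise at least 0.5 mg/cm², but that is no floor. With curcumin–chitosan nanoparticles in HPMC, a fivefold loading increase can more than halve the mass released. Hydroxypropyl starch restores their release, whereas a plasticizer swap or additives that help at low loading do not. Quercetin may behave differently, so I will test both loadings side by side under verified sink conditions and compare milligrams as well as percentages. If release at 4 mg/cm² is adequate, I will keep HPMC. If quercetin stays in the film, I will try hydroxypropyl starch first.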